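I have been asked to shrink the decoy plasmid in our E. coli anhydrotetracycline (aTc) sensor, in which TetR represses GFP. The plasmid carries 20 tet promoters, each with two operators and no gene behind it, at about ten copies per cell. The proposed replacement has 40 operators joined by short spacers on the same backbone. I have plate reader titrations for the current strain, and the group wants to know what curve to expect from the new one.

A titration reflects how much TetR the decoy actually holds, and bare, spaced operators hold it better than operators inside intact promoters. My count gives 400 sites per cell for both plasmids, so counting alone would wrongly predict no change. The lack of a gene doesn't rescue that prediction, because those promoters can still initiate transcription. Initiation may disturb repressor binding, although that is unproven and spacing could contribute.

So I expect more leak, lower fold induction and a midpoint at less aTc. If the group wants the old response, I need fewer operators. There is no established conversion factor, so I will build 10, 20 and 40, with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator.

I will titrate them beside the old array and the empty backbone, adding dilutions below our usual lowest dose. Then I will fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with dose I, leak αk, amplitude k, midpoint K and steepness n. I will keep the shortest array that adequately matches our present midpoint, leak and fold induction.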